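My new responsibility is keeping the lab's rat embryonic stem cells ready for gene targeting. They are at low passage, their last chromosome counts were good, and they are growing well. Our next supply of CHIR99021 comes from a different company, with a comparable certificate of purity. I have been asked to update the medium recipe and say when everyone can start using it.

I should karyotype split cultures before this product touches our working stock. Another company's CHIR99021 can double aneuploidy or worse while cells look healthy, even at comparable stated purity. The evidence is thin, so I need our own counts.

I'll divide one karyotyped vial between the two sources, grow both for at least three passages, and score about 55 G-banded metaphases each, blind. Everyone can switch only if euploidy meets our injection threshold and the 95% interval for the difference rules out an unacceptable drop. Until then, the stock stays in the old inhibitor.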